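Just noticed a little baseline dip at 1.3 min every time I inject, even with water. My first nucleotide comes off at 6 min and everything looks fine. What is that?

That's almost certainly the injection solvent passing through the detector at the column's dead time, and it's completely normal. With your first nucleotide at 6 min, there's nothing to fix.

Each injection puts a small plug of liquid into the flow that differs from your mobile phase. It travels through the column unretained, and because it absorbs less UV and has a different refractive index, the signal briefly drops. Water does this too, since it lacks the buffer and any other additives the detector was zeroed on. The timing fits as well: a 150 × 4.6 mm column at 1 mL/min has a dead time of roughly 1.5 min.

If you'd like to confirm it, inject the same volume of your starting mobile phase, and the dip should shrink or vanish. A tiny leftover blip from the valve switching is also normal.

A few things are useful for routine runs:

- Turn off integration for the first 2 to 3 min so the software doesn't use the bottom of the dip as a baseline point.
- Note the dip's time as a free check on flow. If it and your peaks all start coming later, look for a leak or air in the pump. If it stays put while the peaks move, look at the mobile phase, temperature or column.
- Expect a positive peak or a messier wiggle there with cell extracts, because salts and other unretained material come through at the same point.

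It would only matter if you later wanted to measure something eluting close to it. Your first peak has a retention factor of about 3.6, comfortably above the usual target of 2, so carry on with the method as it is.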